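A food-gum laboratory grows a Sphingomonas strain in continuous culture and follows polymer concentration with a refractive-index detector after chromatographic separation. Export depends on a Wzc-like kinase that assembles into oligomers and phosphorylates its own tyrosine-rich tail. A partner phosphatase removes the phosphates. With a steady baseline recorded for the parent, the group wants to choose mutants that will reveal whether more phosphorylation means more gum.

Start with what the detector reflects. Suppose output depends on the fraction of tails bound to neighboring subunits, C. In a simple model, C = h(1 − p), where p is the phosphorylated fraction and h is the probability that an unphosphorylated tail binds.

Phenylalanine substitution sets p to zero. However, if binding needs the tyrosine hydroxyl, it also pushes h toward zero. C then approaches zero, exactly as it does when p approaches one. The supposed unphosphorylated mimic acts fully phosphorylated.

We must therefore move p while preserving h, which means keeping the tail intact. Changing the Walker A lysine to alanine gives p ≈ 0 and C ≈ h. Deleting the phosphatase increases p and decreases C. Combining the mutations returns p to zero, so that strain should match the inactive kinase.

Run all three and the parent at one dilution rate, comparing gum per biomass. The order inactive kinase > parent > phosphatase deletion implies inhibition, and the reversed order implies stimulation.

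The model ignores other kinase targets and assumes unchanged abundance, so blot for kinase and phosphotyrosine. Its contact mechanism rests on limited structural evidence, which you can probe by measuring oligomer masses with light scattering.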